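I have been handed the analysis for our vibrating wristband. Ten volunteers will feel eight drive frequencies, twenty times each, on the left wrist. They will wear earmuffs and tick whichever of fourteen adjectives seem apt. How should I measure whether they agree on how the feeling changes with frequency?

Each volunteer decides which label stands for which experience. When observers have their own codes, one event gets recorded in different places, and comparing the records place by place misses what they share.

Here those places are the adjective columns. Someone could go from "fluttering" to "humming" at the very frequency where someone else goes from "throbbing" to "whirring". I would report disagreement about a transition that both felt. I don't know how common that will be with a wristband, so I need to check.

Word-by-word correlations can badly understate agreement, and subtracting each word's baseline would leave the changes in separate columns. I'll compute distances within each person instead. From each volunteer's frequency-by-word table of proportions, I'll take principal components, centred but unstandardised, covering 95% of the variance, and calculate Euclidean distances between frequencies. Then I'll correlate the 28 unique distances for every pair of volunteers, omitting the diagonal, and report the mean beside the word-level figure.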